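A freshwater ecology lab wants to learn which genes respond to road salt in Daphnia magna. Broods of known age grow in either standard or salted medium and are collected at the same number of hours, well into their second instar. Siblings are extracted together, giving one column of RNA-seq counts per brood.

The usual model, `~ treatment`, assumes that equal age means equal progress toward molting, which need not hold. Consider how a count arises. A gene's log expression is roughly a + bP + cT, where P is molt phase and T is 1 in salt and 0 otherwise. The group difference is then c + bΔP, with ΔP the difference in mean phase. If salted broods run behind, a gene that rises before molting appears repressed even when c is zero. Extra broods only estimate that wrong quantity more precisely.

To recover c, first make ΔP small. Overlay the premolt markers kkv and nvd1 on a PCA of about 500 highly variable genes, define sub-stages, and compare within those containing replicates from both media.

Next, account for the remainder. Estimate P as the first principal component of the two markers' variance-stabilized counts, and run a likelihood-ratio test of `~ phase + treatment` against `~ phase`. This requires overlapping scores and removes any salt effect acting through delay.

Support comes from one D. pulex clone, so check that your clusters follow the markers before dropping broods.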